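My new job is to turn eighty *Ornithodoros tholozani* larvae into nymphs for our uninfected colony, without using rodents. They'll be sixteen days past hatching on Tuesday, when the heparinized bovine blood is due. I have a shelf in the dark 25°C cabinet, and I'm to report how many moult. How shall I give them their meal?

I'm replacing a host at the point in life when the animal is smallest. A substitute can be warm and full of good food, yet useless if something that size can't get at the contents.

My reflex would be an hour on a membrane. But these larvae feed badly through one, apparently because they're too little to attach. I'd probably end up reporting few moults and leaving the colony short of a cohort.

I couldn't have guessed the alternative: they tolerate a night immersed in blood, and engorge there. Mine will be inside the 14–32 day window, so on Tuesday I'll set up three conical tubes, with five larvae and 100 µL of blood apiece, at 35°C. I'll log the hours, since the optimum isn't established. On Wednesday they get three rinses in phosphate-buffered saline and a drying on tissue, and the engorged ones go into individual vented tubes.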